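When you screen mouse hybridomas by sandwich ELISA with an anti-mouse Ig detector, a positive well may mean only that the clone secretes IgM. This happens in screens that use goat anti-human IgM to capture antigen from human B-cell lysate and goat anti-mouse Ig-HRP for detection. IgM-secreting clones score positive across the board, even with the capture serum adsorbed on mouse Ig and the conjugate adsorbed on human IgM. Trusting the adsorption and counting every positive as a binder therefore carries false hits forward.

One possible explanation is that the capture serum still recognizes mouse IgM. Another is that mouse IgM simply sticks to the plastic, blocker or other proteins in the well. The following steps work in either case.

1. Run irrelevant mouse IgM and IgG through the complete assay at supernatant-like concentrations, with and without lysate. A signal from the irrelevant IgM exposes the problem, which IgG controls alone would miss.
2. Screen in parallel with protein G-HRP on plates coated with F(ab')2 capture antibody. This coat is needed because protein G binds intact goat IgG. The assay detects neither mouse nor human IgM, so expect it to remove all signals from IgM clones, including any true binders.
3. Keep the anti-mouse Ig assay, which detects the range of mouse subclasses better than the protein G assay does.
4. Isotype the hits and retest them without lysate. A well positive only with anti-mouse Ig may hold IgM or a weakly detected IgG, so don't discard it before isotyping.

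Don't assume that the problem carries over to other antisera, monoclonal capture or other antigens; check first with irrelevant IgM. If you want IgM-class antibodies, compare irrelevant IgM on capture-coated, non-immune goat Ig-coated and blocked-only wells, all without lysate. Signal confined to the capture coat points to recognition by the serum, and directly coated antigen is then the first thing to try, with irrelevant IgM and antigen-free controls. Signal on the other wells too points to stickiness, which direct coating may not cure.

With both reagents adsorbed, anti-mouse Ig detection can still be read normally for purified mouse IgG with isotype controls, or for clonal supernatants confirmed to contain no IgM. An IgG screen whose detector is already verified to ignore IgM needs no second detector.

If your supernatants may contain IgM and your detector sees it, run the IgM control before trusting the hits. If it reads positive, add the protein G assay with F(ab')2 capture and advance the lysate-dependent IgG clones to specificity testing.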